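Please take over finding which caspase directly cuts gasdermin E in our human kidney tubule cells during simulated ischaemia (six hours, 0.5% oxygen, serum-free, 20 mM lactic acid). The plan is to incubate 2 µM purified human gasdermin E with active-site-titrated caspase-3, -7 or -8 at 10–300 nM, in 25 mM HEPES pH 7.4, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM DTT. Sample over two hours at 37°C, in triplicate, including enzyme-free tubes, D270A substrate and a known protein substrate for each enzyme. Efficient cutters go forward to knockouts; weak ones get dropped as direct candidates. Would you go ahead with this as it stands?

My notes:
I'm being asked to use cleavage in a tube to decide which enzymes never get a knockout, so a false negative is the expensive mistake. Could the readout flatten the ranking? At 300 nM, a good enzyme may finish 2 µM substrate before the first sample, but the thirtyfold titration and time course should leave usable early rates. D270A ties cutting to the expected site, and enzyme-free tubes cover spontaneous breakdown. I'm content there.

Caspase-8 needs to stay dimeric and can lose activity on dilution, whereas cells hold it on activation platforms. That could undersell it, but its known protein substrate, run at the same dilutions, should expose a serious loss. DTT and CHAPS are artificial too, though they mainly keep the enzymes competent, and the cytosol is normally reducing.

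What I can't dismiss is pH 7.4. These cells spend six hours nearly anoxic in 20 mM lactic acid. That consumes much of a typical medium's buffering, and lactate crosses membranes with protons while glycolysis adds more acid inside. The cytosol could well sit in the mid sixes. Caspases generally slow down there, but not necessarily by the same factor, and protonation could change how the gasdermin linker is presented or how the folded protein docks on each enzyme. A poor cutter at 7.4 might therefore be a serious contributor during ischaemia. Every planned control would pass regardless, because all share the same buffer. The knockouts would catch a wrongly promoted enzyme, but they would never test a wrongly discarded one.

I still expect caspase-3 to lead, and a changed ranking is only a risk, but I'm fairly sure this buffer alone can't justify exclusions. I'll measure cytosolic pH during the treatment with a calibrated ratiometric probe, without letting the cells reoxygenate. Then I'll run the panel and its controls at that value alongside 7.4, using one MES and HEPES mixture for both, and drop only enzymes that are also weak at the ischaemic pH.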